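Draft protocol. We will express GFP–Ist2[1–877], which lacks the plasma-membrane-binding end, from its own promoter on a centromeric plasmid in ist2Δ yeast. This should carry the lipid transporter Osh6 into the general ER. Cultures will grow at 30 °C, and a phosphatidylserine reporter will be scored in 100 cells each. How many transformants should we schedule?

Comments. Gross overexpression is unlikely with this promoter and plasmid. However, the comparison assumes that a deleted part had only one job. Parts often support several, and the intended loss gets blamed for everything. In dendritic cells, depleting Sec22b to stop ER deliveries can also deplete endosomes that help present antigen, possibly through misrouting.

Here the deleted anchor may also keep Ist2's disordered tail in working order. This truncation can mislocalize and apparently aggregate, while a substitute plasma membrane anchor rescues it. Replicates could therefore consistently mistake damaged Ist2 for relocated Osh6. Labs' results are mixed, so pilot before scheduling.

1. Image several transformants beside full-length Ist2 and an ER marker, looking for a nuclear ring.
2. If stray puncta or weak signal recur, redesign instead of choosing dimmer colonies.
3. Try grafting the Osh6-binding residues 704–761 onto another ER protein, with about 40 spacer residues. This is untested.
4. Set replicate numbers once Osh6 follows a construct to the ER, and fails to follow its binding-site mutant.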